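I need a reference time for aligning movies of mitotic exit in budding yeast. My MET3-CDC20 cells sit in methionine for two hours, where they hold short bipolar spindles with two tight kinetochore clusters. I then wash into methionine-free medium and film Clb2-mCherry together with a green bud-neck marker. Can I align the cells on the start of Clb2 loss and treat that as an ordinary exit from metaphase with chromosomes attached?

Yes, go ahead with that alignment. The reading would be doubtful after prolonged nocodazole treatment, when kinetochores are still finding microtubules and many cells start destroying Clb2 before the checkpoint is satisfied. Your cells waited because they lacked Cdc20. Their spindles stayed assembled, and the two kinetochore clusters are what you expect of attached metaphase chromosomes. Removing methionine restores the missing APC/C activator, with no period of spindle rebuilding during which cells could slip. You can keep the green channel for your bud-neck marker.

For each cell, outline mother and bud together and calculate mean Clb2 fluorescence after background subtraction. Apply the same smoothing to all traces, then assign time zero to the first frame of a continuing decline. Plot the bud-neck events against that time. Tally cells that remain arrested or lose only part of their Clb2 separately, so that they do not blur the average.

In your methods, define time zero as the onset of Clb2 degradation, and mention that the lag after washing includes the time needed to make new Cdc20.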